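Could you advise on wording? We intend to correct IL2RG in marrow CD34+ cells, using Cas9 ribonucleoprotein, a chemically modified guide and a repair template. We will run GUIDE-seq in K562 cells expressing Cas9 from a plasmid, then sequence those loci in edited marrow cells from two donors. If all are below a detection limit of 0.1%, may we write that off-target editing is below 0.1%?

Your sentence covers the genome, whereas your measurements cover a shortlist borrowed from other cells. A detection limit applies only where one has looked. It puts no ceiling on anything dropped at an earlier screening stage.

Your earlier stage is K562. Although plasmid expression is generally the harsher treatment, infrequent breaks can go untagged, and marrow cells may be susceptible at other positions, perhaps for reasons of chromatin, repair or delivery. The true maximum could exceed your figure severalfold.

Write instead that the tested loci lacked detectable indels, give their number and origin, and say that other sites could exceed the limit. Although evidence is sparse, purely predicted sites can be edited in CD34+ cells when no GUIDE-seq hit is. Before claiming high specificity, run COSMID, accepting up to three mismatches across the 19 PAM-proximal bases. Deep-sequence all its candidates together with yours in marrow cells treated as you intend to treat them clinically, against matched controls, and repeat any borderline signal in further donors, including patients if possible.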